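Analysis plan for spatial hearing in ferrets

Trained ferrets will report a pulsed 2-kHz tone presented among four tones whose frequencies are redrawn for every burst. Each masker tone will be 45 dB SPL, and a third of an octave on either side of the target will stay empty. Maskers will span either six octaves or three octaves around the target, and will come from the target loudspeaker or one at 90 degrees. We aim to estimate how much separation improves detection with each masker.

Each range will have its own baseline, and narrow-masker staircases will have room for a 20-dB rise. The density forecast, 10 log10(old width / new width) with widths in octaves excluding the empty band, gives only about 4 dB. In young, normal-hearing humans in free field, however, thresholds average about 20 dB higher with the narrower masker. The cause is unknown, and listeners, practice and tone density could contribute. Because that figure comes from humans, we will check it in ferrets.

1. In a few animals, with co-located sources, we will interleave quiet, broadband, narrow and density-matched broadband conditions. Matching requires about nine broadband tones, and we will allow for their total level being roughly 3.5 dB higher.
2. We will drop the allowance only if the gap between ranges vanishes without density matching. If matching closes it, we will control the tones near the signal.
3. For a first estimate of the narrow, co-located threshold, we will try a masker of the same tone count, level and timing within a third of an octave of the signal. Staircases will start above that threshold, even if this needs more than 20 dB, because a track that begins inaudibly gives the animal nothing to respond to.
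4. Main sessions will interleave both ranges in every ferret, so that range is not confused with individual ability or training. Thresholds will be expressed relative to that animal's threshold in quiet.
5. Release will be co-located minus separated threshold within each range. A borrowed broadband baseline would subtract any rise due to narrowing from the narrow masker's apparent release.
6. Before interpreting a small release, we will check each animal for floor effects, since one already near its quiet threshold has little masking to escape.

We will report two release values per ferret, each based on its measured co-located threshold for that range.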